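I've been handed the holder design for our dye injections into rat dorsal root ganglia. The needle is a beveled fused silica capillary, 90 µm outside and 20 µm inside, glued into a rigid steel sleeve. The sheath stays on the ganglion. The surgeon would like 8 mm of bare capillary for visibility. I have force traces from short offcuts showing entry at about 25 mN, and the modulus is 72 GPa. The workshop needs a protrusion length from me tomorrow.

Although this is a needle, I can treat it as a slender column. For a tube, I = π(D⁴ − d⁴)/64, which comes to 3.2 × 10⁻¹⁸ m⁴. Putting the habitual K = 0.7 into π²EI/(KL)² gives 73 mN at 8 mm, nearly triple the entry force.

But what would keep the bevel in place? It presses on a tough dome that can roll away, and it might skid before cutting. I can't count on a pinned end, so my baseline has to be fixed-free, K = 2. That leaves only 9 mN. Some attempts could catch and succeed, but I should expect others to buckle.

Solving for length at 25 mN gives a ceiling of about 4.8 mm. I still need a separate allowance for tougher sheaths and tubing tolerance, so I'll specify 3 mm, which carries about 63 mN. Shortening also avoids making a bigger hole.

I have no direct evidence for capillaries. Before we commit, I'll record force and video on fresh ganglia at the surgeon's angle, since a secured gel slab could conceal the sliding.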